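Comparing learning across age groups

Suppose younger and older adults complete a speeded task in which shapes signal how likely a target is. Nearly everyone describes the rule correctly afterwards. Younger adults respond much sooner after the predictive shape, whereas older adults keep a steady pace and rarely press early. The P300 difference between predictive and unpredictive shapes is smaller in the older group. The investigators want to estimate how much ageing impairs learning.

The telling detail is that the older adults know the rule yet gain little speed from it. They may simply wait for the target. Because the P300 enhancement appears to accompany trials on which a cue is used, caution could masquerade as a learning deficit.

Before estimating any impairment, run two contrasts among aware participants in each age group, treating early and late trials separately. Match each low-probability trial to an unused high-probability trial from the same person, at response time tolerances of 5, 10 and 15 ms, and average the high minus low amplitudes. Then take only high-probability trials and compute the amplitude of the fastest third minus that of the slowest. Compare both with the ordinary difference, using intervals clustered by participant. Count pairs by group, because matching favours people who ignore cues.

If matching abolishes the difference and speed reproduces it, report an age difference in cue use, and compare learning with a forced-choice test. This pattern has not appeared in every laboratory, so verify it in both groups.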